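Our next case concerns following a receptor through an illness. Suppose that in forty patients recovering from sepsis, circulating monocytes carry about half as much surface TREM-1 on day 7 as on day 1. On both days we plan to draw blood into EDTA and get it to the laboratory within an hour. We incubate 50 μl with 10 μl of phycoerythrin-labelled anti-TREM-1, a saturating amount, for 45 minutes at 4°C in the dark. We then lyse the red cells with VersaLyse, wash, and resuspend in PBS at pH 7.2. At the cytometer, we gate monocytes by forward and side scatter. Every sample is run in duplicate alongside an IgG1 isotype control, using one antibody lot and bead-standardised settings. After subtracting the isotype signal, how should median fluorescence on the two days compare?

With the antibody at saturation, each monocyte binds phycoerythrin in proportion to its accessible surface TREM-1. The isotype control estimates autofluorescence and nonspecific binding, so subtracting it leaves us with a signal that scales with receptor number. A single antibody lot and bead-standardised settings keep that scale the same from one day to the next.

We might wonder whether lysing the red cells could activate the monocytes or strip their label. By then, however, staining has been completed in the cold, and VersaLyse is a gentle reagent designed to leave leukocytes and bound antibody intact. Any small proportional loss would apply on both days and cancel in the ratio. To erase a twofold difference, lysis would have to remove about half the label on day 1 while sparing day 7, which we have no reason to expect.

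We should therefore see a corrected median fluorescence on day 7 of about half the day 1 value. On a logarithmic axis, the monocyte peak moves left by up to roughly 0.3 decades.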